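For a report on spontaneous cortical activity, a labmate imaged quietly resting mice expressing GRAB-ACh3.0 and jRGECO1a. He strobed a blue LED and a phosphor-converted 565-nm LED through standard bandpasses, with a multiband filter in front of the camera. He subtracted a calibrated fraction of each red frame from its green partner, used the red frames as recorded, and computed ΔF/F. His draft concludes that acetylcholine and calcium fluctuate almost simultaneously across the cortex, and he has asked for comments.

The conclusion is premature because the analysis assumes that only jRGECO1a contributes to the red frames. His 565-nm source also produces violet light around 425 nm, which a standard bandpass may fail to reject. GRAB fluorescence excited by that light reaches the camera through the multiband filter. One sensor appearing in both channels can create the very simultaneity he reports, and it also compromises the reference for his subtraction.

He should check the bandpass's violet transmission and place a 450-nm longpass in series with it. Whether the effect is large cannot be assumed either way. He can find out by imaging a GRAB-only specimen under that LED, with and without the added filter. If brightness drops more than passband losses predict, he needs new recordings with the longpass fitted.

With clean red frames, his calculation of F470 − C × F565 before ΔF/F is appropriate. He should confirm C with the final optics, avoid adjusting it to erase the correlation, and use a ligand-insensitive green sensor if the synchrony remains in doubt.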